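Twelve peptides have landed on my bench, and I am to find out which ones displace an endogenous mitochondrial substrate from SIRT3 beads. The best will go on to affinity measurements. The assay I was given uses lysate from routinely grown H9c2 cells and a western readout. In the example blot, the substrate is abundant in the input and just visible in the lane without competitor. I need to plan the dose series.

Abundant input with feeble capture can result when cellular sirtuins deacylate the prey before harvest. That would leave me almost no binding to compete away, and inhibitor at lysis cannot reverse it. Before titrating anything, I will expose live cells to 10 mM nicotinamide for 24 hours alongside vehicle controls, then compare bound-to-input ratios on SIRT3 and tag-only beads without added NAD⁺. The benefit is not established for my pair, so I will check acylation and viability too. If capture becomes comfortably measurable, every peptide gets tested against one pooled, treated lysate.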